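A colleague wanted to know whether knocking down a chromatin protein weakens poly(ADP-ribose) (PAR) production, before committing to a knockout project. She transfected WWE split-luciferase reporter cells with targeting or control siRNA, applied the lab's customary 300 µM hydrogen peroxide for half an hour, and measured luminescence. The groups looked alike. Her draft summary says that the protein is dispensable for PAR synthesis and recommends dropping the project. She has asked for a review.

Light from this kind of sensor follows PAR only across a low, narrow range of peroxide. With a half-hour exposure, it increases from approximately 12.5 to 50 µM and is suppressed at greater concentrations, even while PAR persists. Two groups at 300 µM could therefore contain different amounts of PAR and look alike. Her data cannot yet support dropping the project.

The essential repair is to find a dose that suits the reporter. She should plate 5,000–20,000 cells per well in 96-well format, allowing about eight replicates. The next day, she should apply vehicle or a doubling series from about 3 to 200 µM for 30 minutes, replace the medium with medium containing 150 µg/mL D-luciferin, and read after four minutes. The working dose belongs on the upward part of that curve. It may well be 25 µM, but the 50 µM limit derives from one cell line, and her conditions could shift it.

She should also put both siRNAs into a matched control line with the nonbinding R163A substitution in the WWE domain of its N-terminal fragment. Ideally, each line expresses its two fragments from one T2A-linked vector. For every combination of line, siRNA and dose, she then calculates:

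Fold change = mean treated luminescence / mean vehicle luminescence.

A gain in the sensor with an unchanged mutant indicates PAR. A loss in both indicates interference and must not be counted as reduced PARP activity. Oxidation may explain such losses, though that has not been established.

Finally, she should show that the signal at her chosen dose drops with a PARP inhibitor and grows when the PAR-degrading enzyme PARG is inhibited. If the knockdown then shrinks the sensor's response while the mutant stays flat, she has a reason to pursue the knockout.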